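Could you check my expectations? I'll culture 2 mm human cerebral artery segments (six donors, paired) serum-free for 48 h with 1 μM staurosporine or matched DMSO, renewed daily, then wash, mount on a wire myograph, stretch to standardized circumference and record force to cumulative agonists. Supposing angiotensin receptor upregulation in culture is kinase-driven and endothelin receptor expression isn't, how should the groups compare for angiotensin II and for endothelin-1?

With a selective, tolerated inhibitor, your premise would predict a weaker angiotensin II response and an unchanged endothelin-1 response. That requires equally healthy muscle in both groups, which is unlikely here. Staurosporine inhibits many kinases at nanomolar concentrations, and 1 μM is a standard dose for inducing apoptosis within hours. Two days without serum, with fresh drug daily, will probably kill or damage much of the smooth muscle. Washing cannot reverse that, and any retained drug will also inhibit kinases needed for contraction. Neither pairing nor standardized stretch corrects for damage confined to one group.

Check contraction to high potassium, which bypasses the receptors, but remember that normalizing to a nearly absent response is meaningless. To test your hypothesis, use a selective inhibitor of your candidate kinase at a dose that preserves potassium-evoked force, and measure receptor expression.

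As designed, expect DMSO segments to contract to both agonists, and staurosporine segments to respond weakly or not at all to both angiotensin II and endothelin-1, regardless of how their receptors are regulated.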